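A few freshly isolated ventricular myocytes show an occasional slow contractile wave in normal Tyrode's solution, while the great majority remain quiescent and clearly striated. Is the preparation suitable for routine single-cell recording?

Yes, that sounds like a good preparation. Nearly every isolation contains a few cells that were slightly damaged and have become calcium loaded. Their slow waves reflect spontaneous calcium release from the sarcoplasmic reticulum, and the quiet, striated majority is the better guide to quality.

I'd go ahead as follows:

1. Let the cells settle for five to ten minutes, then perfuse with your recording Tyrode's to clear debris.
2. Choose rod-shaped cells with crisp striations, sharp edges and no blebs or granularity.
3. Watch each candidate for 30 to 60 seconds and skip any that wave.
4. If you are measuring contraction or calcium transients, check that the cell follows pacing at 0.5 to 1 Hz and relaxes fully between beats.

Keep the remaining cells at room temperature and aim to use them within six to eight hours, putting a fresh aliquot in the chamber every hour or so and after any drug.

I'd only revisit the isolation if waves became widespread or many cells rounded up in normal calcium, in which case slower calcium reintroduction and gentler digestion are the first things to try. If you are comparing disease or treatment groups, note the fraction of waving cells in each preparation, since excluding them could hide a real difference.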